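A pull-down is meant to show what an engineered plant immune receptor recognises. Yet the old target can still come down after the recognition domain is swapped, because the rest of the receptor holds it.

Replacing thymine with uracil tests whether a protein needs one methyl group on DNA. Affinity can barely change even when that methyl matters, probably because the complex rearranges. My note on both: an outcome with a second source of support says little about the first.

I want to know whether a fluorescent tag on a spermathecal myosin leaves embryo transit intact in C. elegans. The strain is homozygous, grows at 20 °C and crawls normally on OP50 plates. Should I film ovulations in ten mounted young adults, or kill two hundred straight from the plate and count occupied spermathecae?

An empty spermatheca, like a band or an affinity, won't tell me how it came about. The tag is my altered part, and body wall contractions may be the second support, pushing embryos out of a weak organ. That explanation is untested and the evidence thin, but worms with normal occupancy can fail most transits once immobilized. I could approve a damaging tag.

So I'll film. I'll immobilize tagged and untagged animals on 5% agarose with 0.05 µm polystyrene beads, and record the first ovulation at one frame per second until exit or for 30 minutes. Unfinished transits count as failures, and untagged worms should almost always succeed. A count could condemn this tag, but I need normal movies too before accepting it.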